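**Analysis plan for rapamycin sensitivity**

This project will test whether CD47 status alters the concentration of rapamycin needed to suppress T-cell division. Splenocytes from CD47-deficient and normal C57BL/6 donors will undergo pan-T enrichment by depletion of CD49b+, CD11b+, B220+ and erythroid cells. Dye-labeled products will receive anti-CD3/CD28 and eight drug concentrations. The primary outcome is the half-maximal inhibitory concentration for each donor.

Curves will be fitted to dye dilution within live, NK1.1-negative CD4+ and CD8+ cells. Ungated curves would include immature NK cells, which evade CD49b, CD11b and B220 depletion and are both more numerous and more proliferative in deficient donors.

Every donor's cells will therefore be stained for CD3, CD4, CD8 and NK1.1 before labeling and at collection. Input will equal the intended T-cell number divided by the CD3+ fraction. Because the distortion's magnitude is unknown, we will also report NK percentages and ungated curves. Any potency shift will require confirmation with sorted T cells.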